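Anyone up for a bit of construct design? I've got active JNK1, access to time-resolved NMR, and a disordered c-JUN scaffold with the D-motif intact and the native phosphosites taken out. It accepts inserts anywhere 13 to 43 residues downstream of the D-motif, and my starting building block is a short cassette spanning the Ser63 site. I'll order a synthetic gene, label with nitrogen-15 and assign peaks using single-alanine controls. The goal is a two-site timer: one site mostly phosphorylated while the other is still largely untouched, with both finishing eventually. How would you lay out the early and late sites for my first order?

The Ser63 cassette at about 13 residues downstream of the D-motif recreates a naturally good JNK1 site, so it is a sensible early element. The harder part is making the second site slow enough. With roughly independent first-order reactions, reaching 80% at one site while the other stays below 20% takes about a sevenfold rate difference, and 90% against 10% takes about twentyfold.

A second copy of the cassette at the far end would rely on distance alone to supply that gap. A disordered chain can loop back to the active site, however, so an extra thirty residues may impose only a modest penalty on a good substrate. Identical cassettes also risk overlapping amide peaks, which alanine controls would identify but not separate. Moving the early site outward has no clear benefit, and crowding the late site against the D-motif is a poor bet when even your closest position works natively.

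Weakening the distal site's local sequence adds a second source of delay. Swapping serine for threonine within the cassette might help, but JNK1 accepts both, and the favourable flanks would remain. The native Thr91/Thr93 region offers a different context that is slower yet still a JNK substrate. Keeping only one of its acceptors preserves a two-site system, and keeping the following proline preserves recognition. The remaining risk is that this isolated site finishes inconveniently late. That is more manageable than poor separation, because more kinase or a longer incubation with ample ATP can compensate, whereas extra enzyme does little to change the rate ratio.

I would order the Ser63 cassette with its serine at about +13, and a short native Thr93 segment with its threonine at about +43, retaining Pro94 and changing Thr91 to alanine. Fit both rates from your first NMR time course. If the ratio is about seven or more and both sites finish, keep the design. If it falls short, weaken the late site's flanking sequence in the next order while leaving the early site alone.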